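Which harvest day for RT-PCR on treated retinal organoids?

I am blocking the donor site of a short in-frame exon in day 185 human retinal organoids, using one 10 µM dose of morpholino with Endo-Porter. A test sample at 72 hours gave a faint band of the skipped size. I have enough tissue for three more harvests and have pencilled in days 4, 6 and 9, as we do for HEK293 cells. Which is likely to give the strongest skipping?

Probably none of them. Move the harvests to days 7, 14 and 28, and expect the last to be strongest. In organoids this mature, skipping can keep building for weeks after one dose, reaching roughly a third of transcripts by week four. Weekly dosing can take it past half. The likely, unproven reason is that a stable oligo enters slowly and is not diluted by division, as it would be in your HEK293 cells.

Add a weekly 10 µM arm if you can, and give each schedule an age-matched control oligo group. Log medium changes, since they limit how long a single dose stays available. At each harvest, calculate 100 × skipped / (skipped + full-length), and confirm by qPCR for the exon-containing transcript.

Don't let that faint band push you to a higher concentration. Toxicity can start climbing at around 25 µM, so try more time and more doses first, and monitor lactate dehydrogenase release.

The evidence behind these figures is narrow, so let your own curve decide. If day 28 is highest, finding the peak will take later samples.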